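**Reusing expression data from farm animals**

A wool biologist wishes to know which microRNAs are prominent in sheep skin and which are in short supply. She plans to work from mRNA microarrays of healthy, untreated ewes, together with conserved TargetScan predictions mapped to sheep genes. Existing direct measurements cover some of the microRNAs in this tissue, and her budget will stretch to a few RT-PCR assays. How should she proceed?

The customary reading takes low targets to mean much microRNA and high targets to mean little, but the second inference outruns the evidence. In mouse tissue microarrays, microRNAs with raised targets are not detectably scarcer than those with unshifted targets. Lowered targets do signal higher average abundance in mouse and human tissues, with heart the exception. If sheep are similar, her shortage list would be unfounded.

She should compare each family's expressed targets with all expressed predicted targets and class them as lowered, unshifted or raised. Using the existing microRNA measurements, she should then compare the lowered and raised groups separately with the unshifted group, with confidence intervals. If only the lowered group differs, and is more abundant, she shortlists from it alone. A reproducibly scarcer raised group can serve as a hint of scarcity.

"How much can I trust that shortlist," she asks, "and what if the check shows nothing?"

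It is unproven in sheep and agrees only modestly with known expression even in mice. Key candidates need confirming regardless. If neither group differs or the intervals are wide, she should drop the ranking and measure her candidates by RT-PCR.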